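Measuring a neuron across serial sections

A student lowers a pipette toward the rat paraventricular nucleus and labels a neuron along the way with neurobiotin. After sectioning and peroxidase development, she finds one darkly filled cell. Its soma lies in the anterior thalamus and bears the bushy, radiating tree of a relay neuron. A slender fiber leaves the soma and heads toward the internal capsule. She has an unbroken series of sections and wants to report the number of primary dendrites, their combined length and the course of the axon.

The identity of the cell determines how its processes should be sorted. In a vasopressin magnocellular neuron, several axon-like processes may spring from the soma and proximal dendrites. Stopping at the first would add the others to the dendritic total, so each must be judged by its entire course. This student has filled a thalamic relay neuron, for which the conventional scheme of one axon and a set of dendrites is appropriate.

She should therefore proceed in the ordinary way. Under oil immersion, she confirms that the slender fiber joins the soma and designates it the axon. She counts the remaining stems as primary dendrites and draws them section by section, matching cut ends with the help of blood vessels. Adding the segment lengths, corrected for shrinkage, gives the combined dendritic length.

Finally, she follows the axon for as long as it is visible. Any branches it gives to the thalamic reticular nucleus are recorded as collaterals. No separate category for additional axons is needed.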